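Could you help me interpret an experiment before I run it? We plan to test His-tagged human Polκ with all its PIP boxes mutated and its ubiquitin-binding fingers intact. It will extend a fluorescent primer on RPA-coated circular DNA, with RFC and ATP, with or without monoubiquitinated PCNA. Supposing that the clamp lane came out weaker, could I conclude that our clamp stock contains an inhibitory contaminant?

Not from that alone. You are removing an enzyme's means of engaging a partner, while still placing that partner on its substrate. A helper that can no longer be used may become an obstacle, so losing the interaction need not return activity to baseline.

Your clamp will be loaded at the very primer end that Polκ must reach. A weaker lane could therefore come from perfectly clean PCNA, and you would repurify it for nothing.

Human Polη is the reason to suspect this. Without its three PIP boxes, it extends less with either PCNA or monoubiquitinated PCNA than with no clamp, probably because loading obstructs the primer end. Its ubiquitin-binding finger gives stimulation only if at least one box remains. Polκ also depends on a box beside its catalytic domain for stimulation, but whether your mutant is inhibited needs testing.

Run mutant and wild type with no clamp, PCNA and modified PCNA, and divide each clamp lane's extended fraction by that protein's no-clamp value. Wild-type stimulation will confirm loading. Then repeat the mutant series without RFC. If the decrease depends on loading, it should disappear, whereas a contaminant acting directly on the polymerase should still inhibit. Keep the stock until you have those lanes.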